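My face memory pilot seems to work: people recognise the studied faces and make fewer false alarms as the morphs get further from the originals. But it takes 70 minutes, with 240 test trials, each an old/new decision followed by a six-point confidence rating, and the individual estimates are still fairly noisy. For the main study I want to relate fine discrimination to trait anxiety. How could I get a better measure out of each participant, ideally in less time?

I'd switch to a two-alternative forced choice, showing each studied face beside its morph and asking which was seen, without confidence ratings. This is quicker and largely removes response bias, which matters because anxiety could affect willingness to say "old" as well as discrimination.

Use your pilot to choose two or three morph distances likely to give about 65 to 85% correct, since very easy and impossible trials say little about individual differences. Try 120 trials in six blocks, each with 20 study faces at three seconds apiece and a four-second response limit at test. That should take about 25 minutes. Test each identity once, give everyone the same items, and morph both alternatives equally so that smoother skin doesn't give the answer away.

Score overall accuracy, or fit a trial-level logistic mixed model with anxiety, morph distance and random effects for participants and faces. Individually fitted slopes tend to be noisy. Check split-half reliability in 30 to 40 people first, aiming for at least 0.7. If many are at floor or ceiling, use an adaptive staircase.

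If your hypothesis concerns false recognition itself, keep the old/new format, but use a single six-point response from "sure new" to "sure old" and score the area under the target-versus-lure ROC curve. However, even a confident "new" can mean either noticing a change or never retrieving the original. If that distinction matters, offer "old", "similar" and "new", and score the proportion of morphs called "similar" minus that of unrelated faces. This may not suit faces, so check that "similar" isn't often given to exact repeats.

Whichever you choose, detecting a correlation of 0.2 with 80% power takes about 200 participants.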